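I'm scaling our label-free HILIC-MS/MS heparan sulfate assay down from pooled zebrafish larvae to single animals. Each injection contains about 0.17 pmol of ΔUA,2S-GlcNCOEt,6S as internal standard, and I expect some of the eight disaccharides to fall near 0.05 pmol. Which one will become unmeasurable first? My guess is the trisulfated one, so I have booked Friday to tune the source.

Check ΔUA,2S-GlcNAc,6S before tuning. Your internal standard closely resembles it and can add background that stays constant as samples shrink, raising its floor perhaps tenfold. Evidence is limited, so test your lot.

Start Friday with replicate blanks containing only internal standard, extracting all eight analytes. Vary the spike to see whether background follows. If so, use the smallest precise spike or change lots. Estimate detection limits as 3.3s/slope, using the standard deviation of spiked-blank area ratios and the calibration slope. Pursue sulfate loss if those blanks are clean.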